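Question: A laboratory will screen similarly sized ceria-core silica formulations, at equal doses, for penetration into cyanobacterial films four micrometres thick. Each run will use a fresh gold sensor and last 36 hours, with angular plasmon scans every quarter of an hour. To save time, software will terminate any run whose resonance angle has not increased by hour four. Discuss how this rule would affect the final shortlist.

Model answer: Carry-over between formulations is a natural concern in a screen, but fresh sensors exclude surface residues from earlier runs.

The rule makes an irreversible decision from an early, composite signal. If a downward contribution develops sooner than the upward one being sought, successes and failures look alike at the checkpoint.

The upward contribution here is particle accumulation beside the gold, and the downward one would be loosening of the film. Loosening is the probable reason why a bacterial biofilm's angle can keep dropping for some eight hours even when particles penetrate. The evidence is narrow, so cyanobacteria need checking, but the rule could empty the shortlist and prevent the later measurements that would expose the mistake.

An early decision should rest on minimum reflectivity, which can climb with penetration before the angle recovers. The waveguide feature is unsuitable because it may disappear during exposure. The laboratory should first complete several full-length runs with particle-free controls, fitting dips without rescaling and establishing particle depth by confocal imaging. These should show whether, and how soon, true penetrators produce a sustained reflectivity rise above control and replicate variation. The checkpoint belongs after that time, and any run showing such a rise should continue, whatever its angle.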